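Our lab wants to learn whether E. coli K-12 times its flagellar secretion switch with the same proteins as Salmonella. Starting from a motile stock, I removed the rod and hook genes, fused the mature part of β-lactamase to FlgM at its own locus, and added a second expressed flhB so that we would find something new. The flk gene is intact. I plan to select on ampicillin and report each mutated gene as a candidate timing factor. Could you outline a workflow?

Build the workflow around proving which exporter each survivor uses. Resistance only shows that β-lactamase reached the periplasm. Once the frequent recessive flhB mutants are covered, prl mutations in secY become prominent, because they let Sec move proteins without signal peptides. Their reporter and flagellar genes look normal, and your plan would list SecY as a timing factor.

Allow for losing about half your isolates this way. That estimate rests on limited Salmonella evidence, and step 3 will give you the E. coli figure.

1. Make a flk deletion parent and run it alongside yours. The expected flagellar mutants have partly defective export pores and appear to need Flk absent, so your present strain may yield an even larger Sec share.
2. Spread about a billion cells from each of at least ten separate cultures per parent, keeping the extra flhB expressed. Start with 15 µg/mL ampicillin in bile-salt agar and calibrate against each parent. Replica-plate, and save colonies of all sizes.
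3. Knock out fliP in every isolate and retest. Where resistance remains, sequence secY and check for a deletion attaching the FlgA signal peptide to the fusion. Remove these isolates from your candidate list.
4. Where resistance is lost, sequence fliQ, fliP and fliR in the original isolate. Separately delete fliK and, where it is missing, restore flk. Each change should silence late export through a mutant pore, whereas FlhB lacking its cleaved domain works without FliK.
5. Compare ampicillin MICs for the early reporters FlgE-Bla and FliK-Bla in rodless cells. Most pore mutants export less, but some score normally.
6. When one allele keeps returning, check whether it is recessive. If it is, add its wild-type gene and select again.

Describe pore alleles as allowing FliK to trigger switching without a rod or hook. Slower FliK passage is the likely explanation, but it remains an inference.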